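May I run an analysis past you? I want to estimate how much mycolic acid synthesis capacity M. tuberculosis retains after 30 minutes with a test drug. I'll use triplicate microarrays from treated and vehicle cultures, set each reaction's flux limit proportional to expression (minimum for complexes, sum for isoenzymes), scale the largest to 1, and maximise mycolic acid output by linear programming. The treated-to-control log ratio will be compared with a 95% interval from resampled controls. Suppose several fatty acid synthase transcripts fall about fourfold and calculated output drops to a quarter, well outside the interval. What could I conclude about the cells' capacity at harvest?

Let's draw the chain from transcript to enzyme to flux. We measure the first and want the last, so everything rests on enzyme abundance following mRNA. A nonlinear relationship could change the size of a predicted effect, but here we have a more basic problem of timing.

M. tuberculosis doubles in roughly a day, and its synthases should last far longer than their messages. Even if their production stopped completely, 30 minutes of growth would dilute the existing enzyme by only about 2%. To reach a quarter by harvest, we would need a protein half-life of about 15 minutes or less, which is implausible without drug-triggered destruction. The cells should therefore still hold nearly all their enzyme. Our calculated quarter simply passes the fourfold transcript drop through a bottleneck, and the resampled interval shows only that this exceeds control variation.

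We also can't see direct inhibition. A drug could block an enzyme within minutes whatever its transcript does. Isoniazid, for example, stops mycolate synthesis while inducing FAS-II genes, so even the direction of the score can mislead.

We can conclude that the drug rapidly lowers these transcripts, which might reduce capacity over subsequent generations if sustained. We cannot conclude that a quarter of capacity remains at harvest. Enzyme-based capacity is most likely close to the control level, unless the drug inhibits the pathway directly or cuts its substrate supply. To measure actual synthesis, we should give a short radiolabelled acetate pulse at 30 minutes and quantify incorporation into mycolic acid methyl esters against vehicle.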